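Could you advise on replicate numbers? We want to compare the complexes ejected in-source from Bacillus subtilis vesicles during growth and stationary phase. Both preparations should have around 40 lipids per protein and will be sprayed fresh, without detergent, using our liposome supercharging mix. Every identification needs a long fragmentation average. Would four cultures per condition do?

Freeze-thaw damage would be most people's concern, but your samples will be fresh.

Before counting cultures, consider that your mix was designed around a different proportion of carrier to analyte. A transferred recipe can supply strength you don't need and omit stability you do, and replication won't repair that.

Your membranes have far less lipid to disperse than liposomes, so gentler supercharging probably suffices. If they aggregate, as crowded vesicles tend to, interrupted acquisitions will lose identifications that you might mistake for growth-phase differences.

Choose the agent for your lipid ratio. Plain glycerol, ordinarily removed, provides both release and lasting spray in the one bacterial system where it's established, so treat yours as needing confirmation. Try 5% (v/v) in 500 mM ammonium acetate at about 300 μg/mL protein, against a glycerol-free aliquot at identical settings. It should resolve more complexes and hold through an entire average. If so, use it for both phases, and let the variation among pilot cultures decide whether four is enough.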